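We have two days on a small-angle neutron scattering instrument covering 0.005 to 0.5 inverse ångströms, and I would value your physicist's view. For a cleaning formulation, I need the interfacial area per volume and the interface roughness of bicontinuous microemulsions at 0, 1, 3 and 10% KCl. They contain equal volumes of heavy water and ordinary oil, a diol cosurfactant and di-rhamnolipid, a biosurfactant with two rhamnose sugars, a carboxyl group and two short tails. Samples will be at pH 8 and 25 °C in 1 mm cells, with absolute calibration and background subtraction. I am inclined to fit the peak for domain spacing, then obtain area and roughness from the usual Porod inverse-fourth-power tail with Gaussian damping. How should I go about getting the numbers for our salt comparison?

Heavy water against ordinary oil gives us a contrast near 6.5 × 10¹⁰ per square centimetre. If the domain spacing is around 200 ångströms, the Porod signal will be roughly 0.3 per centimetre at 0.2 inverse ångströms and 0.07 at 0.3, before damping. A roughness of three ångströms would cut the latter to 0.03, so our roughness information lies in a very weak signal.

The diol matters here because any that dissolves in heavy water becomes a hydrogen-rich scatterer. Five volume percent of molecules occupying 200 cubic ångströms each would contribute about 0.04 per centimetre. The paired rhamnose rings likewise protrude into the water as bulky, hydrated lumps, giving a film with structure along its surface as well as across it. Both contributions fade over molecular length scales, so subtracting a flat background will not remove them. They can lift the tail just where Gaussian damping should lower it, making the fitted roughness too small, or even imaginary, and biasing the area with it.

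Would that error cancel across the series? At pH 8 the carboxyl groups are mostly charged, so KCl screens their repulsion and changes their packing, while also tending to drive diol out of the water. The extra scattering could therefore change with salt and mimic a roughness trend. Salt's direct effects are milder, since absorption is covered by transmission measurements and the contrast shifts by a calculable few percent. Multiple scattering in 1 mm cells may broaden the peak, but should barely move it.

We should keep the peak fit for spacing, but I think the simple damped tail is likely to mislead. Let us fit the tail with an added molecular scattering term and a residual background, constraining these with diol in heavy water measured at each salinity. We can then report area where it stays stable as the fitting range changes, and treat roughness as a model-dependent interfacial width, claiming a salt trend only if it survives that same check.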